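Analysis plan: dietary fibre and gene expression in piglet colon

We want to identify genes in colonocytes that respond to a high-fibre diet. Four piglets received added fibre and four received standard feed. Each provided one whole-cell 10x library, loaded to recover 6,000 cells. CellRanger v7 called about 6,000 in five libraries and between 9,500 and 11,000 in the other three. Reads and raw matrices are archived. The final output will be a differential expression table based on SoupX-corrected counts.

The diet comparison depends on settling the cell calls first. The three high-yield libraries may include thousands of empty droplets or damaged cells. Empty droplets look like completely contaminated cells to SoupX and can raise its estimate severalfold. Accepting the defaults could strip real expression from some animals and create or conceal a diet effect.

1. We will compare calls with expected recovery and plot log UMIs per called barcode in every library. Those with matching calls and no suspect peak will keep their automatic calls.
2. Where excess calls come with a separate low peak, we will confirm that the loading count is reliable and rerun `cellranger count` with `--force-cells=7200`. This 20% margin is a starting point. The `--expect-cells` option cannot substitute, because it sets no limit.
3. We will replot, looking for a smaller but still visible low peak. If it has gone, we may be cutting into good cells and will try 8,400.
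4. We will set a separate UMI threshold at each affected library's trough, since its position varies with depth and preparation.
5. We will cluster provisionally and inspect barcodes below the threshold. Suspect ones often group between related cell types on a UMAP. We will discard them unless they have distinctive markers, as real RNA-poor immune cells would.
6. We will recluster and run `autoEstCont` with the retained counts, new clusters and complete raw matrix. Estimates far above 10% will send us back to the calls.
7. Because support for this approach comes from one tissue without independent contamination measurements, we will repeat the estimate at nearby caps. Once it is stable, we will run `adjustCounts` with integer rounding.
8. Finally, we will sum corrected colonocyte counts per piglet and compare diets in DESeq2, checking that the leading genes are not driven solely by the reprocessed libraries.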